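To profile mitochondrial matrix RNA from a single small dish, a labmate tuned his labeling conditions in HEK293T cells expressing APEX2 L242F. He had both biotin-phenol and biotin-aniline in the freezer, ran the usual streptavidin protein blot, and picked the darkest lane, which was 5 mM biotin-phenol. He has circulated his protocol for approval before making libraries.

The darkest lane reports protein labeling and cannot show where captured RNA came from. He is right to leave the yield-limiting 0.5 mM convention, but concentrated biotin-phenol also collects substantially more RNA from outside the compartment. He should use 5 mM biotin-aniline, which boosts recovery, remains specific and is well tolerated by itself. Ten seconds of 1 mM peroxide is enough. As the best dose is unsettled, he should check it against 0.5 mM biotin-aniline by RT-qPCR, proceeding if MT-ND1 recovery improves and its ratio to nuclear XIST recovery is maintained.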